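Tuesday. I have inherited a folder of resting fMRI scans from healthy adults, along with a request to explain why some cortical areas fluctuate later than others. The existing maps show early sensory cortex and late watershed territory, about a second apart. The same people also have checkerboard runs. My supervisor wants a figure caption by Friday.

My instinct says blood arrives late, but arrival differences seem too small. Slower local vascular responses would explain more, and would delay network signals too, so subtracting the global signal won't settle this. I need a trigger that hits everywhere together, and the checkerboard offers that within visual cortex. I'll cross-correlate activated voxels with their mean, center the resulting lags, and correlate them with the resting lags. Other groups report conflicting results, so I must check. If the maps match, my caption will say "most likely regional differences in hemodynamic response timing."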